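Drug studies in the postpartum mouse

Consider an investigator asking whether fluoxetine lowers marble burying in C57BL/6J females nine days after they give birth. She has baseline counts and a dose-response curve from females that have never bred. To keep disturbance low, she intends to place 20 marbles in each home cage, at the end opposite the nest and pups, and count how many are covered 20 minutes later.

This design cannot detect a decrease, because mothers accompanied by pups bury roughly one marble, whichever cage is used. She should house the litter warmly out of earshot, acclimate the lone dam for 30 minutes, and then test, keeping separation time constant.

Both baseline and dose must be established in separated dams. Repeated low-dose citalopram, for instance, can return their burying almost to the pups-present level yet leave never-bred females unchanged. These patterns rest on limited evidence, so she should first compare untreated dams with and without pups.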